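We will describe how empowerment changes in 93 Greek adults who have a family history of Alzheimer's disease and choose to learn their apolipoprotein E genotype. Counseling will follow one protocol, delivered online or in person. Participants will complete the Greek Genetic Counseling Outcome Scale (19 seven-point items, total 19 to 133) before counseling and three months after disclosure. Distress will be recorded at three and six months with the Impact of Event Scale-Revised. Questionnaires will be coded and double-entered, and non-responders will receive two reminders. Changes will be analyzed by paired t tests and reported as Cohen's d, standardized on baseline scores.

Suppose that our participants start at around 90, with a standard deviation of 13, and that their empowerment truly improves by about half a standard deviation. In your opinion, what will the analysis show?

The analysis will very probably show a statistically significant, moderate increase in empowerment. The mean should rise by about 6.5 points, from 90 to between 96 and 97, giving a Cohen's d near 0.5.

If baseline and follow-up scores have similar spreads and correlate at about 0.5, the changes will have a standard deviation of 13 and a standard error of 1.35. That gives t of roughly 4.8 and p below 0.001, with a 95% confidence interval of about 4 to 9 points, or 0.3 to 0.7 in standardized units. Power would remain above 95% even if only 70 participants returned both questionnaires.

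I considered whether scores could bunch at the top of the scale, shrinking the standard deviation and inflating d. That would require many participants to score near 133, but the maximum is 3.3 standard deviations above the baseline mean and about 2.8 above the expected follow-up mean. Hardly anyone should reach it. Moreover, d uses the baseline spread, so compression at follow-up could not shrink its denominator. With 19 summed items and 93 pairs, moderate skew will not trouble the t test either.

The planned analysis suits the descriptive aim, and the authors can expect to report that empowerment was about half a standard deviation higher three months after disclosure. The distress results cannot be predicted from the figures supplied.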